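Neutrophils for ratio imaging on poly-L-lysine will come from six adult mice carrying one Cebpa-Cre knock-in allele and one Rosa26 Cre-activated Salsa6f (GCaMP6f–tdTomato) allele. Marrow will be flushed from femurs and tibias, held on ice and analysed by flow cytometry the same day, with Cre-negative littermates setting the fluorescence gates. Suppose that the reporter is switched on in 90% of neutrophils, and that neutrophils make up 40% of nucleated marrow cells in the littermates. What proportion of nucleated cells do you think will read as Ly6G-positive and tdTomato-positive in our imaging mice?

The obvious estimate is 90% of 40%, or 36% of nucleated marrow cells. It assumes that the imaging mice have the same neutrophil fraction as their Cre-negative littermates.

That assumption deserves a thought, because C/EBPα is required for granulocyte development and a Cre knock-in can disable the allele it occupies. If one working copy were insufficient, the neutrophil fraction would fall and 36% would be too high. However, the severe block in granulopoiesis requires loss of both copies. These mice retain a wild-type allele, which supports essentially normal steady-state neutrophil production, so the littermate figure is a reasonable one to use.

The readout also suits the calculation. tdTomato is bright and fluoresces independently of calcium, so a few hours on ice will not hide labelled cells. Other myeloid cells will express the reporter, but the Ly6G gate excludes them.

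The simple estimate holds: about 36% of nucleated cells should be Ly6G-positive and tdTomato-positive, with another 4% or so being unlabelled neutrophils.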